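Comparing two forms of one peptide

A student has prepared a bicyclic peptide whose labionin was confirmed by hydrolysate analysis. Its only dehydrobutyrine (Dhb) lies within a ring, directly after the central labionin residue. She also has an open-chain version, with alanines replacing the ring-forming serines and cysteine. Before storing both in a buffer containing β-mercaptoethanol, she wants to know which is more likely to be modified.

The bicyclic form is the one at risk. Crowding by labionin's quaternary carbon suggests protection, but that argument can reverse the true order and underestimate conversion more than tenfold. Open-chain Dhb is a poor Michael acceptor to begin with. Ring closure can activate it, perhaps by bending it toward the tetrahedral shape of the product. She should be prepared for most of the cyclic peptide to react in an afternoon while the open chain stays essentially intact.

This expectation rests on one scaffold, so she should measure it. After confirming that the open-chain threonine is dehydrated, she incubates each peptide at 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Harsher treatment could hide the difference. At one and five hours she records the +78.01 Da species as a fraction, f, of the combined modified and unmodified signal, then checks that −ln(1 − f)/t is steady. A value of a few tenths per hour fits activated Dhb and calls for thiol-free storage.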